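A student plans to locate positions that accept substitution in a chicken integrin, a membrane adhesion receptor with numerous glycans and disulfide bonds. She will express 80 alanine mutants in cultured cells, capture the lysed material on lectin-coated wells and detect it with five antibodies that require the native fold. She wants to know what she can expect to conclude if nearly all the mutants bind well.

**1. Would strong binding show that the fold accepts these substitutions?**

No. It would show that the solubilized, captured mutants bind antibodies. In the glycosylated, disulfide-rich envelope protein of hepatitis C virus, mutants that pass such an ELISA can look globally misfolded by flow cytometry. The cause is unknown, as is which format better reflects folding. For an integrin, this is a risk to check, with no predictable size or direction.

**2. How can she check without repeating all 80?**

She should titrate the antibodies on wild type and choose about ten passing mutants, including buried and conserved sites. Replicate transfections are split among ELISA at the usual dilution, ELISA in the linear range and flow on fixed, permeabilized cells. Wild-type, mock, misfolded and expression controls accompany them. After mock subtraction, she flags any mutant with all five antibodies below 50% of wild type in that format.

**3. What should she do with the outcome?**

Agreement lets her keep ELISA, naming the format and spot-checking important mutants. If agreement requires dilution, she adopts that dilution. If disagreement persists, she retests the region both ways, labels the conflicts format-dependent and claims tolerance only with independent stability or functional evidence.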